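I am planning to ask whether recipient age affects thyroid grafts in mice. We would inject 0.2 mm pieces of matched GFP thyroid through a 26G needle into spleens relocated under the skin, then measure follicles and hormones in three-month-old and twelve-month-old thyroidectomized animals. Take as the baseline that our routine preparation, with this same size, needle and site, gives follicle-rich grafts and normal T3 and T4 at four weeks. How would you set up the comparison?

Most people would reach first for their established protocol, and you should too. Fine mincing with a narrow needle can make splenic thyroid grafts disappear within a month, which is why newcomers should start with 0.7 mm pieces and 20G. But outcomes differ from lab to lab, so each needs to check its own. Your four-week follicles and hormone levels already answer that question, because they show that the loss is absent in your setup. Keep the 0.2 mm pieces and 26G needle, give both age groups equal tissue masses, and assess them at four weeks.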